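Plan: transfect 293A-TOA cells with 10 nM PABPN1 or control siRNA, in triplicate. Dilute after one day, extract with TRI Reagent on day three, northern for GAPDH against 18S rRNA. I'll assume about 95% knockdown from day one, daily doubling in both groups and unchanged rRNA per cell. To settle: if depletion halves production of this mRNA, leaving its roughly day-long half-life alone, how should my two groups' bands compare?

The GAPDH band from depleted cells should be a little over half as strong as the control band, roughly 53% after normalising to 18S. The 18S bands should match at equal loading.

The point to check is whether two days of knockdown is long enough for such a stable mRNA to approach its new level. Decay alone would leave a quarter of the original excess, putting the band at about 63% of control. However, these cells are also dividing, which dilutes existing mRNA relative to rRNA. A one-day half-life combined with daily doubling halves the excess every 12 hours.

Days one to three span four of these intervals. Taking the control as 1, the depleted level is 0.5 + 0.5 × (1/2)^4, or about 0.53. It would pass through roughly 0.63 on day two, and by day three it is almost at its final value of 0.50.

Both groups grow at the same rate and keep the same rRNA per cell, so 18S is a fair reference. Diluting the cultures on day one gives them room to keep doubling and does not itself change the ratio.

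A nearly twofold difference should be measurable on triplicate northerns with both signals in the linear range. Day three is therefore a suitable harvest time, and equal GAPDH/18S ratios would argue against production having been halved under these assumptions.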